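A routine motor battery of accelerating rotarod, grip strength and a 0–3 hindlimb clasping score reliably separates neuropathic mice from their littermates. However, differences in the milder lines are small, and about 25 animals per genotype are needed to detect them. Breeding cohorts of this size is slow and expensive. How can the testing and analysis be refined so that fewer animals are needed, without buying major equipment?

I would replace the coarse measures with continuous ones and reduce measurement noise. Sample size scales with variance, so cutting the standard deviation by 30% takes you from 25 animals to about 13.

1. Measure hindlimb spread instead of scoring clasping. Mildly affected mice can stay spread for a minute or two and only gradually close. With ethical approval, film one continuous six-minute suspension from a fixed support, belly side on, stopping for distress. Measure the angle between the hindlimbs at 1 to 2 and 4 to 5 minutes, using the late angle as your readout. Timing may differ between lines, so pilot it and check that wild types stay spread.
2. Add beam walking, which often detects deficits that rotarod misses. Train for two days, then film three crossings on 12 and 6 mm beams and count hind foot slips.
3. Tighten the existing tests. Pretrain on the rotarod, average three trials, and average five hindlimb grip pulls. Keep the blinded operator, test order and time of day constant.
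4. Test at two or three ages and fit a mixed model with sex and weight as covariates, and mouse and litter as random effects. The mouse remains the experimental unit.
5. Prespecify one primary outcome, such as the mean z-score of your best two or three measures, aligned so that higher means worse.

Start by comparing effect sizes in your existing data to find the best age and drop weak tests, then confirm the gain in a fresh cohort. If behaviour remains marginal, borrow an EMG machine, since conduction velocity often separates demyelinating lines with 6 to 10 per group.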